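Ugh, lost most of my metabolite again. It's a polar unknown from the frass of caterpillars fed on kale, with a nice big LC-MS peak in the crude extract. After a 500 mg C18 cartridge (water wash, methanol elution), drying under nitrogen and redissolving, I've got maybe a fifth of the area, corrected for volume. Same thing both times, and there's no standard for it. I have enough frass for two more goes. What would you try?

My best bet is that it's passing through the C18 during loading or the water wash. Polar metabolites often barely stick, especially if they're charged or the extract still contains methanol.

Before using more frass, inject any saved flow-through and wash. Otherwise, take about a tenth of your next extract and analyse the flow-through, wash and eluate separately, before drying. Also dry and redissolve a little crude extract without any cartridge, and compare everything at equivalent dilution.

- If it's in the flow-through or wash, remove the organic solvent before loading, keep the conditioned bed wet and cut the wash to 1 to 2 mL. Adding 0.1% formic acid helps retain weak acids, and a polymeric sorbent such as HLB generally holds polar compounds better.
- If it's missing from all the fractions, it may still be on the cartridge. Try more methanol, then methanol with 1 to 2% formic acid, which helps release amines.
- If drying alone loses it, redissolve in mostly water, since it may not dissolve well in organic solvent. If that fails, evaporate at no more than 30 °C and stop short of dryness.
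- If another peak grows in full scan as yours shrinks, it may be converting during cleanup. For example, the cyclic 4-amino derivative of sulforaphane's cysteine conjugate can spontaneously become the hydroxy form, which is 0.984 Da heavier and elutes later. That's a beetle metabolite and your caterpillars may not make it, but your existing runs are easy to check. If you see that pair, limit conversion by extracting freeze-dried frass with water, going straight to HPLC and freeze-drying the fraction.

Run a tenfold dilution of the crude and cleaned samples too. If the gap narrows, some of the apparent loss is ion suppression.

With kale, a glucosinolate or another sulfated metabolite is plausible, so look for a fragment at m/z 97 or a loss of 80 in negative mode. These stay charged in formic acid and suit weak anion exchange. Elute with about 2% ammonium hydroxide in methanol and remove the ammonia promptly.

If no cartridge works, filter the crude extract and collect the peak directly from repeated injections on your existing LC method. Keep the last batch of frass frozen until a small trial gives good recovery.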